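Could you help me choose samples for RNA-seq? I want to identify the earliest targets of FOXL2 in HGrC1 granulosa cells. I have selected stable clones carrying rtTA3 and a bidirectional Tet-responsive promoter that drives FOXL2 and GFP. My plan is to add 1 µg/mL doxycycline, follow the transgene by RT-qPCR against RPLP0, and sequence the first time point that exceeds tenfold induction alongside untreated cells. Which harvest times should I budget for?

Hold the sequencing order, because your clones may never reach that threshold. HGrC1 was immortalized with a Tet-Off system and still expresses its activator, tTA, which binds the same operators as rtTA3. Without doxycycline, tTA drives your insert. With it, tTA lets go and rtTA3 takes over. Your untreated cells have probably been making extra FOXL2 throughout selection, so real targets could look unchanged in your comparison. Tetracycline-free serum simply leaves tTA fully active.

1. Trace your stock's derivation, listing every introduced regulator and the promoters controlling the immortalizing genes.

2. Give parental cells a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates active tTA. Use parental cells for any tTA PCR too, since rtTA3 is closely related.

3. Sample your clones with and without doxycycline at 0, 24 and 48 hours. Calculate ΔCt as transgene Ct minus RPLP0 Ct, and fold induction as 2^(untreated ΔCt − treated ΔCt). Inspect baseline ΔCt and GFP before normalizing. A ratio near one with abundant transcript suggests the promoter was already on, while scarce transcript suggests failed delivery or activation.

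4. Measure parental growth with and without doxycycline. If tTA drives the immortalizing genes, the drug could cause proliferation changes that you would wrongly attribute to FOXL2.

5. If tTA is active, get your timed onset from a cumate switch, transient transfection or a tTA-free host, and choose harvest times from a pilot of that system.

Your existing clones can still reveal the effects of sustained FOXL2 if you compare several with identically selected GFP-only controls. Continuous expression from such vectors is known in HGrC1, but the flat response and possible growth effects are inferred from the mechanism, so the pilot matters. Label a sample uninduced only if its transgene level is a small fraction of the induced level.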